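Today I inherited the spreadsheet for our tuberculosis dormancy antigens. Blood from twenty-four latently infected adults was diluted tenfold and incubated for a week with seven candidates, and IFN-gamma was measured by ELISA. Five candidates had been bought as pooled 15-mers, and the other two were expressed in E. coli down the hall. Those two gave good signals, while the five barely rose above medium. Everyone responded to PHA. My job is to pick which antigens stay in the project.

I cannot choose yet, because the winners and losers split exactly by format. Short peptides probably get broken down in whole blood too quickly to drive a week of stimulation. PHA tells me only that the cells could respond. All five stay in.

What I need is all seven as recombinant proteins, rerun at 5 µg/mL in 1:10 blood for seven days. The two apparent winners could owe something to endotoxin, so I will calculate EU/mg × µg/mL ÷ 1,000 for every preparation and aim below about 0.1 EU/mL. I will add a known protein antigen and an irrelevant protein made the same way, subtract individual backgrounds, and take thresholds from unexposed donors.

This explanation is unproven, and other groups have had mixed experiences. Before spending much, I will test one established antigen both ways, overnight and at day seven, in sensitized and unexposed people. If its peptides work only overnight, that supports my suspicion. If proteins are unaffordable, I will compare all seven as peptides by ELISpot, accepting its bias toward effector cells.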